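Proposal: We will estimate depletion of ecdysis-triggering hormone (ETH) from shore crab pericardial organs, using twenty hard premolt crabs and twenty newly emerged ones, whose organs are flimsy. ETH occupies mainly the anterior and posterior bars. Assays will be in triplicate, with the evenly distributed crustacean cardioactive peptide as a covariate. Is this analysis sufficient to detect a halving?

Review: The analysis assumes that whatever collection leaves behind resembles what it keeps. Where the target favors the discarded part, results run low regardless of replication. Serum metabolites, for instance, probably disappear with the proteins they cling to when those are precipitated and thrown away.

Here the bars are easily lost at both stages, and if newly emerged crabs lose more, the test could detect depletion that never occurred. Missing bars can simulate a fall of about 95%, far beyond a halving, and your covariate cannot adjust for this because it does not share ETH's location.

Score the bars before extraction, specify exclusion on anatomy alone, and report exclusions by stage. Base the power calculation on intact organs, and collect enough extra crabs to reach that number in both groups.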